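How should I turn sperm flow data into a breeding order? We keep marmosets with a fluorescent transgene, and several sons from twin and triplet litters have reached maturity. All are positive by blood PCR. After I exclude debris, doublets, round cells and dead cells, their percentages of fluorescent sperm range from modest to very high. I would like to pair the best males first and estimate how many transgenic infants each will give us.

Confirm each male by PCR on sperm DNA and on fibroblasts depleted of blood cells, and breed from those positive in both. Marmoset littermates exchange blood stem cells, so your blood results may reflect a sibling. A non-carrier can even have roughly a third of his sperm score as fluorescent despite careful gating. Evidence for that is sparse and supplies no cutoff, so check each animal's DNA.

Grow skin fibroblasts, freeze and thaw them, and reculture for at least five days before PCR with a host-gene control. To verify depletion, confirm that identically treated cultures from females with male littermates lack SRY. Run sperm PCR beside known positives and negatives. If both tissues are negative, expect no transmission. Repeat weak or conflicting results with purified sperm, since semen can contain immune cells.

Leave the flow percentages out of your ranking. For a confirmed male with n inherited, unlinked, hemizygous insertions, expect a carrier fraction of 1 − 0.5^n. Genotype his infants through the same depletion procedure, and assess expression separately.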